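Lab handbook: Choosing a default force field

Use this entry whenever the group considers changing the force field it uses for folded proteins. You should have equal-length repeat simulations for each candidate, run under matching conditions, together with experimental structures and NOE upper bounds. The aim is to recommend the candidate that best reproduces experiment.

1. Concatenate replicates, since isolated runs overstate violations. Average each distance d as R = [mean(d^−p)]^(−1/p). Use p = 3, or 6 if windows greatly exceed the tumbling time.
2. Average max(0, R − bound) across all restraints, so that each protein has one score per candidate.
3. Review the assignments behind the biggest violations, because one residue can swing the outcome. Correct all candidates alike.
4. Cover dozens of proteins and several metrics, because replicate scatter hides protein differences and trade-offs.
5. Fit mixed-effects models (force field fixed, protein random) to separate the candidates' effects from protein variation.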